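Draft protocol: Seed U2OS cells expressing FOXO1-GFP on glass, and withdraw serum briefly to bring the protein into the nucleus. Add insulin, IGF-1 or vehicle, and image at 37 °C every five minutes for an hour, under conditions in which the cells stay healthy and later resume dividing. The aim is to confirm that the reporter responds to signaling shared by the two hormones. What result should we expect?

Comments: Two treatments will move one nuclear protein, and their common pathway will get the credit. With lethal stimuli that inference is risky, because release may be indiscriminate. RARγ leaves without RARα under TNF plus Smac mimetic, but both leave under TNF, cycloheximide and z-VAD, so such work needs a related protein imaged throughout.

That concern depends on cells being driven toward death, and these remain healthy. Both hormones activate Akt, which phosphorylates FOXO1 and promotes its export. Expect a cytoplasmic shift within the hour with either, and little change with vehicle. Proceed as drafted.

1. Record baseline images.
2. Add hormone or vehicle, and collect the series.
3. Subtract background, and compare the cytoplasmic fractions with those in vehicle wells.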